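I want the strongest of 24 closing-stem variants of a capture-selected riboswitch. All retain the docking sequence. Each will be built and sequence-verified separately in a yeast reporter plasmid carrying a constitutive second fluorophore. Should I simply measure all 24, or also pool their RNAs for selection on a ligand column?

Plasmid copy number is the usual worry, but your second fluorophore corrects for that.

The subtler question is whether any sequences get lost before you look, as transfer RNA genes in long repeats vanish from short-read genome assemblies. Capture-SELEX has such a loss: aptamers that fold over their docking sequence wash away, sometimes taking the strongest regulator with them. That is why a search for maximum regulation adds a column arm.

But this loss requires a hybridisation step, and your comparison has none. Every variant reaches yeast whether its docking sequence is exposed or buried, so a column has nothing to rescue.

Measure all 24 directly. Normalise each reporter signal, divide expression without ligand by expression with ligand, and confirm the leader by retransformation and a dose response.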